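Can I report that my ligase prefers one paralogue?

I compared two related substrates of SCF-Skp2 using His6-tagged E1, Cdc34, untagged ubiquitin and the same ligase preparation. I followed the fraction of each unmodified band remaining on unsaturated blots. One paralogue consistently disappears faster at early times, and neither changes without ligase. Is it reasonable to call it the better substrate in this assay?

Yes. The time to hesitate is when the ubiquitin itself carries a tag such as His6, which can hamper one substrate while leaving another unaffected. You would then repeat the comparison with untagged ubiquitin. Yours is already untagged, and the His6 on your E1 is never transferred to the substrate, so that retest is unnecessary.

Report the initial slopes of 1 − U(t)/U(0), with U being the unmodified band, along with their variation between repeats. Describe the preference as measured in vitro with Cdc34, since it may differ in cells.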